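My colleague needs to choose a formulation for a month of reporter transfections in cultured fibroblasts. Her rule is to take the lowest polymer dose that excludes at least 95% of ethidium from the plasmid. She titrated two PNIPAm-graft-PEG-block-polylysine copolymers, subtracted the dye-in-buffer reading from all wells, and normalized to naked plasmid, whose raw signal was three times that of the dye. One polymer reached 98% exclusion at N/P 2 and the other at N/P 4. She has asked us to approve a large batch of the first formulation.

The choice should wait, because neither formulation has yet been shown to meet her rule. Her calculation assumes that background fluorescence stays constant as polymer is added. This family can quench ethidium by approximately one quarter with no DNA present, so she may have subtracted real DNA signal along with the background.

The possible error is larger than her margin. With dye alone as B, naked plasmid as D and the quenched fraction as q, exclusion is overstated by 100 × qB/(D − B) points. Her D is 3B, so a q of 0.25 would turn 98% into about 85%. If the polymers quench unequally, their ranking could change too. That q is only a weakly established guide and cannot be used to repair the old plate. For now, her results amount to a provisional range.

She should repeat the titration as follows.

1. Pair each polymer and ratio with a plasmid-free blank, matched for polymer concentration, dye, buffer, incubation and heat exposure.
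2. Measure those blanks (P), the formulations (S), B and D on a single plate.
3. Determine q = 1 − P/B at each dose. If none differs from zero beyond error, her first analysis stands.
4. Compute relative dye accessibility as 100 × (S − P)/(D − B), retaining B for the polymer-free reference.
5. Check for a plateau, then select the lowest dose giving 5% or less, if any does.

Borderline passes deserve caution, since polymer on DNA may quench differently and may also dim intercalated dye. Before scaling up, she should verify binding on a retardation gel and check the particles by light scattering, as strong exclusion can coexist with loose packing. Both polymers may still prove good complexing agents even if they quench.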